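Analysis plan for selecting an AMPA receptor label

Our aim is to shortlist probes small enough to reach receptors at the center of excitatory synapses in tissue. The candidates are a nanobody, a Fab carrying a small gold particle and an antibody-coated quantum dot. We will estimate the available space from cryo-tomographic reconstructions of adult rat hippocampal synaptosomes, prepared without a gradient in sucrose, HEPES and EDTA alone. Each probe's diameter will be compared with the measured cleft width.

Clearance will be calculated separately for terminals with open and sealed postsynaptic membranes. Under these isolation conditions most terminals are open, and their clefts, at around 40 nm, exceed those of intact cultured synapses by roughly 30%. Sealed terminals come close to the cultured figure. An overall average could therefore favor a probe that is too bulky.

We will first score membrane closure, then measure about ten junctions of each kind in each of three preparations. Our landmarks will always be the membrane surfaces facing the cleft. A recurring excess of several nanometers will disqualify the open group as a guide to clearance, however well preserved its postsynaptic densities appear.

Newborn-rat cultures cannot settle the width in adult hippocampus, so we will also apply those landmarks to tomograms of intact synapses matched as closely as possible to our target tissue. Sealed terminals will contribute to the size limit only if they agree with that reference.

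Any probe too large for the intact spacing will be dropped, even if it fits the open clefts.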